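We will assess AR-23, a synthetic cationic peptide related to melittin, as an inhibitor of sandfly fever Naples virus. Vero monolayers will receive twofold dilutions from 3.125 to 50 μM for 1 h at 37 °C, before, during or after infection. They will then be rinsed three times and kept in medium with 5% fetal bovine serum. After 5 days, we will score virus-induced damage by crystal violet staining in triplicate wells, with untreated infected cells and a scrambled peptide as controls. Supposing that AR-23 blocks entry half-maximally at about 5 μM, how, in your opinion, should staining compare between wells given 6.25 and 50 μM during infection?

Crystal violet stains the cells that remain attached to the well. It reports protection from a virus only if the treatment itself leaves the monolayer intact, because cells killed by the peptide wash away just as cells killed by the virus do.

On entry inhibition alone, 6.25 μM should block a little over half of the incoming virus and 50 μM roughly 90% or more, so the higher dose would stain darker. However, AR-23 is a melittin-like, membrane-disrupting peptide, and such peptides commonly lyse mammalian cells at a few to a few tens of micromolar. A dose of 50 μM is likely to be within or above that range. Lysis takes minutes, so the one-hour exposure is ample, and three rinses cannot reverse it. Serum can bind the peptide and soften its effect, but serum added afterwards comes too late. A few survivors might regrow over five days, although they are unlikely to restore a largely destroyed monolayer.

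The proposed controls would not separate the two causes of cell loss. Untreated infected wells show only viral damage, and scrambling the sequence tends to disrupt the amphipathic helix responsible for lysis. Pale wells at the top dose could therefore be misread as a loss of antiviral activity.

Please add uninfected wells given every AR-23 concentration, with identical medium, exposure and rinses, and stain them on day five alongside untreated uninfected cells. These will locate the toxic threshold, which cannot be predicted exactly, and show whether 6.25 μM is itself tolerated. Antiviral potency should be estimated only from doses that spare the cells.

I expect the 50 μM wells to stain more weakly than the 6.25 μM wells, and possibly to be almost bare, because the peptide kills the cells. The 6.25 μM wells should show at most partial protection.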